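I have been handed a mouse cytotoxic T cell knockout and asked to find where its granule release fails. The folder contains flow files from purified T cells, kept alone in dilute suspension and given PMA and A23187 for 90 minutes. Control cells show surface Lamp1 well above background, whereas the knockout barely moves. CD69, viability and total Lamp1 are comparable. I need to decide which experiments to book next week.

Could this be poor adhesion? That would worry me if the deficit appeared only in cocultures, because the drugs bypass the TCR while leaving target-induced secretion dependent on integrins. These tubes contained no targets, however, and the controls responded clearly. Failed target contact cannot explain the difference, so the ordinary reading of a secretory defect stands.

I will book imaging of granule transport, docking and fusion. Reports on how cells respond to these drugs are mixed, so I will confirm that controls clear background in each new batch.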